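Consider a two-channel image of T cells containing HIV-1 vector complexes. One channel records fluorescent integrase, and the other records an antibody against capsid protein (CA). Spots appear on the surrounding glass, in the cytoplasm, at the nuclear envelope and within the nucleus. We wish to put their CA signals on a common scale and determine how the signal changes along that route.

Begin with a simple model of a spot's signal: I ≈ k × n × c × a. Here k is detection efficiency, n is the number of particles, c is CA per particle, and a is the fraction accessible to antibody.

In the nucleus, bound CPSF6 lowers a. Since only the product is observed, ordinary staining cannot distinguish this from uncoating, which lowers c. Cytoplasmic spots are not masked and so say nothing about nuclear a. The procedure follows from this.

1. **Raise a.** PF74 or methanol is sufficient in HeLa-derived cells, but SupT1 and activated primary CD4+ T cells need the combination, for unknown reasons. After nuclear entry, incubate live cells with 15 µM PF74 for 2 hours at 37°C, beside a DMSO control. Attach them to coated glass in the drug, fix with 4% formaldehyde for 15 minutes, and wash. Apply ice-cold methanol for 10 minutes, rinse in PBS, block and stain.

2. **Verify the gain.** Because a depends on cell type, cross the presence and absence of both treatments with your own cells and antibody. The marker must tolerate methanol, and PF74 must leave extranuclear CA intensity alone. CPSF6 should leave nuclear spots, although that does not establish access. Macrophages need their own test, as they can show some CA while hiding more, which an hour at 15 µM reveals.

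3. **Limit the disturbance.** Raising a with PF74 can also open capsids, uncover DNA and shift complexes out of speckles. Hence integrity, DNA exposure, position and native CPSF6 association require samples without it, and the pulse should be the minimum that works. Whether spots are lost differs between laboratories, so check counts per nucleus against DMSO.

4. **Select independently of I.** Segment the integrase channel in three dimensions, which retains CA-negative spots.

5. **Cancel k.** Calculate R = (spot's mean CA intensity) / (average for glass-bound virions in the identically stained DMSO sample).

A capsid contains about half of a virion's CA, so R should be near 0.5 at the envelope. Nuclear R can exceed 1 because n often does. With n unknown, R establishes neither c nor intactness, and both require finer resolution.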